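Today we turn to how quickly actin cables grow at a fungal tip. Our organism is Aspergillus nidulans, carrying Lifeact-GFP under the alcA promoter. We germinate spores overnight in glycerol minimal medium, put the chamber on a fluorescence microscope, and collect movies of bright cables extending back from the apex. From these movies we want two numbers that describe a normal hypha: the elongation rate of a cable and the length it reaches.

First, change the medium. Grow the hyphae overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose, and image them in it.

Why abandon glycerol? It only derepresses alcA, which sounds gentle and suits GFP-tropomyosin. But Lifeact stabilizes actin, and glycerol supplies enough to make cables grow about six times too slowly and become three times too long. Colonies still reach normal size, so your plates give no warning. Threonine induces the promoter, a trace of glucose restrains it, and together they give less Lifeact than glycerol does.

Measure that glucose carefully. At 0.1% you will barely see a signal, and with none you get swollen tips and stable meshes. Try a few concentrations near 0.01%, and keep the dimmest condition you can track.

Then film every 100–200 ms for 30–60 s and divide length gained by time elapsed. Expect roughly 0.4–0.6 µm/s, and lengths of 2–5 µm just before disassembly. Evidence for this recipe is limited and some slowing may remain, so check against a separate GFP-tropomyosin strain grown on glycerol.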